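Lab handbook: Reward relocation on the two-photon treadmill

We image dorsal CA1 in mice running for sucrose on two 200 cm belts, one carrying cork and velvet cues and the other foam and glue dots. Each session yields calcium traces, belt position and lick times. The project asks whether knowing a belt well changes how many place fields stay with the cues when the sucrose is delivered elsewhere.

1. Start half the mice on each belt with a fixed reward, and log laps. This separates materials from order.
2. Test before introducing the other belt, since returning later may not restore baseline. Record 100 laps on each side of a 100 cm reward move.
3. Test the second belt on first exposure and **again after equal laps**. This matters most, because a simple old-versus-new comparison confounds novelty with coming second. Goal referencing can dominate a second belt and outlast training. Reversal points to novelty, and persistence to history.
4. Retest first-belt-only controls to measure the effects of time and repeated moves.
5. Score cells reliable in both blocks by d = min(|Δ|, 200 − |Δ|), where Δ is peak displacement, because the belt loops. Set w where fixed-reward shifts fall to chance. Space-referenced means d ≤ w, and goal-referenced means d ≥ 100 − w.
6. Report both classes and the intermediates per mouse and test, since pooling familiar belts hides history.

Confirm the bias here before relying on it. Its support is slim, and labs differ for unexplained reasons, with virtual tracks sometimes retaining spatial coding and gaining little goal coding.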